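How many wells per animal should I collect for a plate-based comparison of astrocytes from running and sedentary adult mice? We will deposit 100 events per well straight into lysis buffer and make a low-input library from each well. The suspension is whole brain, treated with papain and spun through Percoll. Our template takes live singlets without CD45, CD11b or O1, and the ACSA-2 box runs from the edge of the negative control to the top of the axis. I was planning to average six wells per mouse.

A box that starts at the edge of the negative control will put ACSA-2-intermediate events into your wells, and that matters more than the well count. Those events bring in RNA from both neurons and endothelium. Averaging reduces variation between wells but preserves this bias, so a difference in preparation could look like an effect of running on synaptic or vascular genes.

Your exclusion antibodies remove immune cells and oligodendrocytes, so keep them. Do not count on digestion to eliminate neuronal RNA, though. A fragment with no nucleus can escape the viability stain and be lysed with everything else, although the actual carrier has not been established.

Split the box into high and intermediate regions and view each on forward versus side scatter. Use the contrast between their profiles to position the cut, then deposit only high events under the same criteria for every mouse.

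First run a qPCR plate with high-only, combined and unsorted material. Look for strong Slc1a2 with very low Snap25, Syt1 and Pecam1 in the high-only wells, and tighten the cut if necessary, accepting that some dim astrocytes may go. However many wells you fill, the mouse remains your replicate.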